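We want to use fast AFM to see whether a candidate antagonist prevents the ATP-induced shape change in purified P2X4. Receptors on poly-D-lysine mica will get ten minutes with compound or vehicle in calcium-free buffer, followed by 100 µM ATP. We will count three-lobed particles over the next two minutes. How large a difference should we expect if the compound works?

Best answer: Both of your groups are stuck to something that could itself act as an inhibitor. When the means of holding a protein damps its response, by limiting motion or tying up the agonist, a blocker has little left to block.

Your vehicle group is where this will show. P2X4 on polylysine gives no clear response to 100 µM ATP, probably for one of those reasons, and even 1 mM takes minutes. Expect almost no difference, however good the compound is. You might discard a useful antagonist or, looking only at treated receptors, credit it with a block it never caused.

Run both groups on a gentler surface before considering more ATP. Give freshly cleaved mica 30 minutes under 1 M KCl, 10 mM Tris-HCl, pH 8.0, leave it uncoated, and rinse into imaging buffer before adsorbing the receptor. Add compound or vehicle with 200 µM caged ATP, then uncage during the scan. Confirm that vehicle-treated receptors form lobes within seconds. Many will slide about, so track them and compare the groups using averages of about ten aligned particles at equal times after release, chosen regardless of shape.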